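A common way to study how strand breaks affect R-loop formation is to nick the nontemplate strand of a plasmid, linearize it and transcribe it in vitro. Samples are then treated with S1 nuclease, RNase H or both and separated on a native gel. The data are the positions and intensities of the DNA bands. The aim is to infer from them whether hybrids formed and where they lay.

A hasty reading would take cleavage that rises after RNase H as evidence against R-loops. It assumes that the displaced strand reanneals, yet a strand freed by a nick often folds on itself, apparently into hairpins.

Start instead from what breaks a molecule. One strand is already cut, so S1 must sever the template. RNA shields that strand until RNase H acts. If the flap stays folded, the template is then bare from the nick at n to the hybrid's end at n + h, measured from the upstream end. Digesting that interval from a molecule of length L leaves pieces of n and L − n − h. Because n is fixed and h varies, at roughly 100–200 nucleotides, these form a sharp band and a smear.

Therefore add both enzymes together, using an S1 dose that barely cuts nicked, untranscribed DNA. Require that omitting the nick, transcription or either enzyme largely removes the products, and confirm RNA removal by loss of the S9.6 supershift. Support comes from a single region in vitro, so each new sequence needs these controls.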